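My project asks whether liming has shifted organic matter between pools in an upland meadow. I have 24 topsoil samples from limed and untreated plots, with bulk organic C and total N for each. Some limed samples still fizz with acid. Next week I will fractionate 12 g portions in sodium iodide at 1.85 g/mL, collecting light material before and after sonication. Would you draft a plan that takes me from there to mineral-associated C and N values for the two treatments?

Build your plan around an unwashed heavy fraction. Sodium iodide leaves the soil full of sodium, and rinsing out the salt lets organic matter escape into the supernatant. Three rounds typically cost on the order of a tenth of all the soil's carbon. Acidic soil may lose less, so washing could create or conceal a liming effect. Evidence for that pH pattern is thin, but you can test it with washed and unwashed spares from both treatments.

**Before starting**, have the NaI powder analysed and accept it only if C and N are negligible. Calibrate the sonicator in this liquid and use it for all plots. Discuss halogen trapping with whoever runs the analyser.

**After the final spin**, aspirate thoroughly and scrape each pellet straight into a tared dish. Any water needed for the transfer stays in the dish. Dry at about 50 °C until the mass stops changing, and record that mass, salt and all. Mill the complete sample and hold it in a desiccator, since the iodide takes up moisture.

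**For analysis**, weigh out organic C subsamples and then acid-fumigate them to remove leftover lime. Work in a fume hood because iodine can form. Express results against the subsample mass before fumigation, and measure total N on untreated powder.

**To obtain each pool**, multiply the reading in g/kg by the recorded salty mass and divide by 12 g of dry soil. Do not subtract the salt, because the reading already reflects it. If you also want a salt-free concentration, approximate it as pool × 12 g / (12 g − light fraction masses).

**Finally**, express the sum of all three pools as a percentage of the bulk value. Expect carbon recovery near 90% or better. Nitrogen recovery with NaI may be only half to four-fifths, so be cautious about treatment differences in N, and suspect contamination if it exceeds 100%.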